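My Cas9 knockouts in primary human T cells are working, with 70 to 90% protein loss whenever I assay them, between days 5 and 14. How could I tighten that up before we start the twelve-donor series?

I'd change very little, because 70 to 90% loss that holds from day 5 to 14 is a good result in primary T cells. For twelve donors, the main gain will come from doing it the same way each time.

1. Fix the assay day. Day 7 after electroporation is a reasonable choice, unless your functional readout dictates another. Protein turnover and activation state may explain some of your range.
2. Standardise the cells going in. Use all fresh or all frozen cells, the same activation reagent and cytokines, and one interval before electroporation, typically 48 to 72 hours.
3. Reserve enough Cas9, guide and serum from single lots for the whole series plus repeats, and freeze single-use aliquots.
4. Lock your current electroporation recipe. Typical amounts for a 20 µl reaction are one million cells, 40 pmol Cas9 and 80 to 100 pmol guide, complexed for 10 to 15 minutes. Remove the supernatant completely, keep time in the buffer short, and add warm medium promptly.
5. Run three or four donors per batch, each with its own control, ideally a guide cutting a safe locus such as AAVS1. Including frozen cells from one reference donor each time separates batch effects from donor differences.
6. Set an acceptance threshold now, such as 70% loss, and analyse results as donor-matched pairs. Freeze a pellet from every sample so that you can sequence the cut site if one looks odd.

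Before starting, look at your existing numbers by day. If loss rises with time, you are waiting on protein turnover and should assay later. If it falls, unedited cells are probably outgrowing the knockouts, so go earlier.

Only if your readout needs more than 90% loss would I pilot two or three guides close together in one early exon or, for a surface protein, deplete the remaining positive cells.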